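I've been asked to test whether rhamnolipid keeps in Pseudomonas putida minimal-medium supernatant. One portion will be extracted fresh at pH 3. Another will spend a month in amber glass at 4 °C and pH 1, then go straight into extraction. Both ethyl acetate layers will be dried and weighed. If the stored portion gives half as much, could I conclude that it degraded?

I'd be comparing fractions collected under different conditions, and a change in what gets left behind can masquerade as disappearance. Migration assays suffer similarly when cells cross a membrane but drop off before being counted.

My uncounted compartment would be the interphase, which is heavy at pH 1 and probably traps product in protein. That alone could halve the weight, so I couldn't claim degradation.

I'll bring the stored portion to pH 3.0 with NaOH before adding solvent, without overshooting, since higher pH can also cost product. Whether that works after a month in acid needs checking. Depleted water won't establish recovery, so for both portions I'll compare the organic mass by HPLC with the mass present just before extraction.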